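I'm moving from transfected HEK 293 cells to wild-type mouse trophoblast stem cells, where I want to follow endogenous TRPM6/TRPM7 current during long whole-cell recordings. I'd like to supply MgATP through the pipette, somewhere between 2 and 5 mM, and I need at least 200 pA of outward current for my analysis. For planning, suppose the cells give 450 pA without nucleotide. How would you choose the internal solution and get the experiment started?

Start near 2 mM, because MgATP will cost you current in these cells. TRPM6/TRPM7 heteromers overexpressed in HEK 293 cells are insensitive to it, but native TRPM6 gives only partial protection: the IC50 is about 3.2 mM with it and 1.5 mM without. The reason for the gap between the two systems isn't established. Carrying your HEK expectations across would put you about threefold too high at 5 mM.

1. Estimate what you will keep. Multiply the nucleotide-free current by 1 / (1 + ([MgATP]/3.2)^1.8), entering MgATP in mM. The formula assumes total block at saturation. From 450 pA, it predicts about 315 pA at 2 mM, 240 pA at 3 mM and 140 pA at 5 mM. The top of your range therefore misses your requirement, and 3 mM leaves little margin.

2. Mix the internal that this curve describes, which is 120 mM Cs-glutamate, 8 mM NaCl, 10 mM HEPES and 2.7 mM EDTA, adjusted to pH 7.2. Use WebMaxC to find the additions that give each MgATP concentration, since EDTA competes with ATP for magnesium.

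3. Test the prediction on a few cells each at 0 and 5 mM calculated MgATP. Interleave them so that drift in the culture affects both groups alike, and measure outward current at +80 mV at 400 seconds.

4. Compare the group means. If roughly 30% is left, keep the estimate. If much more or much less is left, add intermediate concentrations, fit your own curve, and choose your working concentration from that. A value near 10% looks like cells lacking TRPM6, but isn't proof of its absence.

5. Repeat the check if you later swap the chelator or hold free Mg2+ constant.

6. Record a few cells at your chosen concentration, confirm that they clear 200 pA, and use their amplitude and variability to decide how many cells the main experiment needs.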